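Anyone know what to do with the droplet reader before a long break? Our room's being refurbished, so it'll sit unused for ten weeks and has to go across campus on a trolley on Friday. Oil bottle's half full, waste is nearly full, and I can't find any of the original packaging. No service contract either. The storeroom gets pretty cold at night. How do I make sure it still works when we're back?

Ten weeks idle should be fine, but find it a heated room, since cold nights risk condensation on the optics and electronics. A spare bench in another lab is ideal, especially if someone can prime it every week or two.

Assuming it's a Bio-Rad QX200, ask technical support before Friday for the storage procedure and whether it needs a transport lock. They'll usually advise without a contract. Run a familiar control and save the droplet counts and amplitudes as a baseline, then back up the computer. Empty the waste, run the software's flush routine and shut down. Don't improvise a water or bleach rinse.

For the move, remove the plate and holder, take out and cap both bottles, and bag the tubing ends. Photograph the connections. Strap the reader upright in a foam-padded box on a trolley with soft tyres, and take two people and the smoothest route. Refit the oil and empty waste bottles on arrival. If the storeroom is unavoidable, keep the reader off the floor, wrapped with desiccant, with thermostatic background heating.

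Afterwards, give it a day at room temperature before unwrapping and powering up. Fit fresh oil, prime and repeat your control. Low counts most likely mean air in the lines, so prime again and flush before calling for a repair.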